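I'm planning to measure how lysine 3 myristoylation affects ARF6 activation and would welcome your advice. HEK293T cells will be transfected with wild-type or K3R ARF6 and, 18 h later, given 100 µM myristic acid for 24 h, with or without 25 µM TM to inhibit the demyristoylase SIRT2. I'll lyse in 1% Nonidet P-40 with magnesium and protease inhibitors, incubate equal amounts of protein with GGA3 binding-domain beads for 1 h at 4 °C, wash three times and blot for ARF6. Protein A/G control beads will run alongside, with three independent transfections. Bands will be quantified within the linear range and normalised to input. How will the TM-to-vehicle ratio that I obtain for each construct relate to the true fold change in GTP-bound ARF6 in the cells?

The input-normalised signal is the fraction of ARF6 bound to GTP multiplied by its recovery efficiency. Any efficiency shared by TM and vehicle samples cancels within a construct, including an effect of K3R itself. A distortion therefore requires TM to change recovery.

One possibility is that the extra myristoyl group retained after SIRT2 inhibition alters binding to GGA3. However, GGA3 recognises the switch and interswitch surface of ARF-GTP, whereas lysine 3 lies on the N-terminal membrane anchor, which is displaced from the core on activation. The bait already captures ARF6 myristoylated on the adjacent glycine, and 1% Nonidet P-40 should solubilise and shield both chains. As a rough illustration, even if TM added the modification to a fifth of the active molecules and this halved their capture, the ratio would fall by only 10%. There is little structural reason to expect even that.

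GTP could also be lost after lysis. ARF6 has negligible intrinsic hydrolysis, magnesium stabilises the bound nucleotide, and cold, dilution and effector binding limit GAP action. With prompt handling, losses should be modest and similar in both arms.

The TM-to-vehicle ratio should therefore approximate the true fold change for each construct. Because it is normalised to input, it reports the change in the GTP-bound fraction, which also equals the change in amount if total ARF6 is unchanged. A shift in wild type with a ratio near 1 for K3R would support a lysine 3-dependent effect on activation.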